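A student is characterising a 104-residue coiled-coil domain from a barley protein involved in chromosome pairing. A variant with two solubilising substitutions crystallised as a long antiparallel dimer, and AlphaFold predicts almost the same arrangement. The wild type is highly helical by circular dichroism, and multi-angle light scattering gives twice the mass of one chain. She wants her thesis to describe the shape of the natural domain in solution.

**Question 1. Do her results establish that shape?**

No. Two straight helices weigh the same as two hairpins packed into a short four-helix bundle. Alternative helix packings also have similar energies, so crystallisation and AlphaFold can both select one that does not dominate in solution. She needs length and thickness.

**Question 2. How should she obtain and interpret them?**

She should first measure the masses of wild type and variant over a tenfold concentration range, because substitutions can alter assembly. She should then collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) data where one wild-type species dominates.

Length is the maximum dimension of the distance distribution, P(r). She compares this with the crystal, allowing for unresolved residues. At 1.5 Å per residue, a continuous helix would span about 156 Å.

Thickness comes from fitting ln[qI(q)] = constant − q²Rc²/2 over the linear region with qRc below about 1.3. Here I is intensity, Rc is the cross-sectional radius, and q = 4π sin(θ)/λ for scattering angle 2θ and wavelength λ. Two helices give roughly 8–9 Å, and four give 10–14 Å, although these guides fail for mixtures and globular proteins. A dimer about 80 Å long with four-helix thickness would suggest that each chain folds back.

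**Question 3. How should she test the resulting interpretation?**

She should fit complete models of all candidates to the whole curve, seeking χ² around 1–2, patternless residuals, and matching mass, length and thickness. If hairpins are indicated, she builds and fits them explicitly. An extended antiparallel tetramer structure, if available, can be halved and its neighbouring helix ends joined by short loops, preserving the hydrophobic core. Replicated molecular dynamics then tests whether the model is steadier than controls shifted in register by one to eight residues.

Similarly shaped registers or orientations still require crosslinking or mutagenesis. This warning rests on one protein whose compact fold remains a model, so her measurements may well support the crystal.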